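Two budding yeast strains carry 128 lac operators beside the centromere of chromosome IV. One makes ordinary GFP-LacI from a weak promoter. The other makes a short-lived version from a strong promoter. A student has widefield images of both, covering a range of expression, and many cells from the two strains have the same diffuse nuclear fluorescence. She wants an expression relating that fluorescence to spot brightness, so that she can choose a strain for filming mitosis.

The usual approach puts free concentration C and a published Kd into C/(Kd + C), predicting identical spots at identical background. Its flaw is the assumption that protein leaves DNA only by dissociating.

Let θ be the fraction of sites occupied. Empty sites fill at rate kon × C × (1 − θ). Occupied sites empty through dissociation, at koff × θ, and through degradation of bound protein, at kdeg × θ. At steady state,

kon × C × (1 − θ) = (koff + kdeg) × θ.

Rearranging gives θ = C/(Kd,app + C), with Kd,app = (koff + kdeg)/kon.

Degradation therefore multiplies the apparent Kd by 1 + kdeg/koff. This hardly matters at saturation or when dissociation greatly outpaces degradation. Otherwise the loss can be large, roughly fifteenfold for degron-tagged LacI. Recovering signal-to-noise against background shot noise would then take over two hundred times the exposure. A weak promoter lowers C without adding an exit route, so she should choose the stable strain. A C-terminal tag and symmetric operators help further, and nucleosome exclusion helps only slightly.

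That rough size rests on one degron, which might also hinder binding directly, so she should measure the penalty instead of deriving it from half-life.

First, she images both strains and unlabelled autofluorescence controls with identical settings. For each variant separately, she integrates the background-subtracted spot S and a surrounding nuclear ring R in every cell. The plateau P, where S stops rising with R, is assumed to represent two molecules per operator, so N = 256.

One molecule then contributes P/N, and the ring holds N × R/P molecules. Converting to molarity, with the volume in litres, gives

C = N × (R/P)/(ring area × depth of field × Avogadro's number).

She fits S/P = Cⁿ/(Kd,appⁿ + Cⁿ) with n free and selects the lowest expression near saturation. Wholly saturated data give only an upper bound, and a partly filled plateau inflates Kd,app. Finally, she checks that P scales with operator number and that C agrees with tagged proteins of known abundance.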